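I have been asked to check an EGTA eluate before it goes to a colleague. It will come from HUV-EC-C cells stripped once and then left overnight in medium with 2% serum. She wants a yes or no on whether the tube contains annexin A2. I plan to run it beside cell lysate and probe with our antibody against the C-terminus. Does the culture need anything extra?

I remember that two protease activities trim surface annexin A2 on these cells in serum, leaving fragments around 33 kDa. If she needed the 36 kDa form preserved through recovery, I would add chymostatin and α2-antiplasmin together, since either alone leaves some protein cut. But she is asking only whether annexin A2 is there. Our C-terminal antibody recognizes both the long and the clipped forms, so either band, or a doublet, means yes. Clipping cannot change that answer. I will culture the cells without inhibitors and run the blot as planned.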